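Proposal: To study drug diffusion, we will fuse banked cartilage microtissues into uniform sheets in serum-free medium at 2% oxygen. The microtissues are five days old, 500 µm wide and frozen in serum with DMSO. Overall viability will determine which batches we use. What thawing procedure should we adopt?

Review: Your criterion collapses distinct populations into one number, which can erase a strong effect. Neurons firing at two opposite phases of a stimulus look unresponsive when those phases are averaged. Here the effect would be diluted instead of cancelled: living cores could give 88% viability despite a dead 10 µm rind. You could then mistake diffusion along defective joints for a property of cartilage.

Going straight into serum-free medium can cause such surface death, presumably from the sudden fall in protein osmotic pressure, and leaves lasting glycosaminoglycan-poor seams. Remove the DMSO first, using 10 mL of warm medium with 90% serum per 1 mL vial. Follow with 50% and then 10% serum, five minutes each, and wash into serum-free medium. Image the surfaces with a live/dead stain before casting sheets.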